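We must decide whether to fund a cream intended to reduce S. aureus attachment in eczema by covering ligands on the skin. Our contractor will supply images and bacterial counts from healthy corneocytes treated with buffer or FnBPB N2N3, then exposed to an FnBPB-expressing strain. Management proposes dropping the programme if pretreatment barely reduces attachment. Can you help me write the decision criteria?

Change the assay before tying funding to it. FnBPB's domain may mask skin ligands while anchoring bacteria through their own FnBPB. Attachment can then look unaffected, with clumps appearing even without zinc supplementation, and you could abandon a useful target.

Base the decision on ClfB N2N3, which shares the ligand loricrin. Request buffer, ClfB, FnBPB and nonbinding ClfA treatments on split samples from at least three donors. Specify 6 µM protein for 40 minutes at room temperature, a wash, and one hour with bacteria at 37 °C. The strain should lack redundant adhesins and have an adhesin-negative control. Require blinded counts of at least ten cells per condition, the fraction of bacteria clumped, and each donor's 100 × treated mean / buffer mean.

Continue if ClfB inhibits and ClfA does not. Treat flat counts with new clumps as inconclusive. Flat counts without clumps call for an activity check and titration.

The evidence is sparse, and anchoring remains hypothetical. Eczema corneocytes also expose extra corneodesmosin, so repeat the comparison on patient samples before committing the budget.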